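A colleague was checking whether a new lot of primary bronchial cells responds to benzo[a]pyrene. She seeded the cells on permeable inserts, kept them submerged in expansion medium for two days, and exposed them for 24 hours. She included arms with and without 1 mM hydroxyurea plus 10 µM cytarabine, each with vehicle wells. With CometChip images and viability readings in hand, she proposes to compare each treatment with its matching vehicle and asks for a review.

A hasty verdict that the inhibitors were too strong would discard a properly designed experiment. That concern belongs to bronchial epithelium differentiated at the air-liquid interface, where the standard pair raises damage in vehicle controls. For such tissue, one titrates downward around 0.25 mM hydroxyurea and 2.5 µM cytarabine.

Her cells spent two days submerged in expansion medium. Although they sit on inserts, they are undifferentiated monolayers, which tolerate the concentrations she used. She has no reason to repeat the work at quarter strength, and doing so could trap fewer repair intermediates.

She should proceed as proposed. She can take the median percent tail DNA for each insert, compare benzo[a]pyrene with vehicle within each arm, and make the ordinary checks on control background and viability. An increase that appears only with inhibitors would support excision repair of DNA lesions, without identifying them. A flat response in the inhibitor-free arm would not contradict that reading, since untrapped repair breaks are short-lived. The design is approved as it stands.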